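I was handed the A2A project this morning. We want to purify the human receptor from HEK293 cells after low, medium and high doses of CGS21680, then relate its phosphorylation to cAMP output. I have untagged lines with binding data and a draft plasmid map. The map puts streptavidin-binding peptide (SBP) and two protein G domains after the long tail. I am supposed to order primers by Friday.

Our doses only mean something if the receptor responds normally, so I must change that map. With this cassette on the tail, I should expect an EC50 about 20 times too high, probably from poor Gs coupling. Antagonist affinity would look fine and give me no warning. The short N-terminus takes the cassette well, despite having no signal peptide.

I will order primers for protein G domains, TEV site, SBP and then receptor with its native stop. I need about three clones, matched to untagged lines by Bmax so that spare receptors cannot flatter them. Each gets a full CGS21680 curve, since the top dose alone could hide a shift. I want a tagged-to-untagged EC50 ratio near one, within clone scatter, and a similar maximum.

Only then will I solubilise in dodecyl maltoside and run IgG capture, TEV release, streptavidin capture and biotin elution, with untransfected cells alongside. I must also check surface expression, because immature receptor will copurify. Normal cAMP will not prove normal phosphorylation, so that needs separate validation.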